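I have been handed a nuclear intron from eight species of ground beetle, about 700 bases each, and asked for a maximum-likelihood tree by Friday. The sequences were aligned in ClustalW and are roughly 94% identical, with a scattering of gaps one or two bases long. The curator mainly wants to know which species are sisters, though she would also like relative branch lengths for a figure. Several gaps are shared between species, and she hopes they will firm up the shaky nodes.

My first impulse is to use a likelihood that models insertions and deletions column by column. But that model believes every residue in a column is homologous, and it permits at most one insertion there. ClustalW tends to squeeze unrelated residues into shared columns, which the model must then explain with events that never happened.

Does 94% identity excuse me? It does not. Identity and gap content can look almost untouched while the errors consume the model's entire topological advantage. My default for sister relationships is therefore gaps as missing data, from which I expect an edge of a few percent. I would expect a narrow win for the indel model only with very scarce substitutions and about as many gaps, near 2% each.

The figure is a separate decision, since the indel model can remain roughly a tenth better on a score that includes branch lengths.

These expectations rest on small simulated trees, one aligner and one single-residue model, so I will check them.

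1. I will tabulate gap lengths. The model counts a long gap as many events, so mostly three-base gaps or a long tail could spoil its branch lengths too.
2. I will simulate beetle-like families on known eight-taxon trees, strip the gaps, and realign with our ClustalW settings.
3. I will tune the simulation until identity and gap content match ours after realignment, because compression can hide gaps.
4. I will run both treatments on the true and realigned versions and record how often each recovers the topology.
5. From those rates I will compute 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees for an interval.
6. I will also compare branch score distances, scaling the true and inferred trees to a mean branch length of one.

Only the realigned results get a vote. If the margin is a few percent, I will tell the curator that it says little about which tree is right for this particular intron.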